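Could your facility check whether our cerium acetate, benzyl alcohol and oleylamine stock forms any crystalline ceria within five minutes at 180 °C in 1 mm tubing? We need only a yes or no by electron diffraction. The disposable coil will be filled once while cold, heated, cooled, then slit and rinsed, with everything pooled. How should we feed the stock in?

Particles formed in so thin a tube may stay there, which matters whenever you rely on flow to deliver them. In continuous production this mixture clogs hot tubing, so we add water and let it boil, the steam probably carrying the reacting droplets out.

Your coil, however, is full before the reaction starts, and you will recover its contents by cutting it open. Ceria may well settle or stick inside, but it will give the same diffraction pattern wherever it ends up, and you aren't measuring yield or throughput.

Simply load the stock by itself with a syringe, with no carrier. We will heat the coil in the hood with its ends vented, wash the pooled solid with ethanol and cyclohexane, and look for fluorite rings.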